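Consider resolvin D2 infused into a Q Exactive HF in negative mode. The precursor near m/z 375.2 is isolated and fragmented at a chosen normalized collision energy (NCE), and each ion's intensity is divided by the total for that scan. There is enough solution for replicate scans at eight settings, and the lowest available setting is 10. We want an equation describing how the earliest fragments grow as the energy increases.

A fit through points crowded near 10 could mistake one repeated spectrum for the shape of early fragmentation. To see why, write an ion's fraction as f(A), where A is the effective energy. Ordinarily we assume that A follows the setting E. Yet mediator fractions on this instrument often stay constant below an edge E₀ near 18, behaving as though

I(E) = f(max(E, E₀)).

An actual energy floor is unproven, but the consequences follow from flatness alone.

First, every E below E₀ returns f(E₀), so one interior point suffices. Test this by comparing 10, 18 and 20. Search lower if the first two differ, and higher if all agree.

Second, new information begins immediately above E₀. For an edge at 18, add 22, 24, 27, 32 and 40.

Third, a smooth function can be distorted by the flat segment. Omit settings below E₀ when fitting each ion by least squares to

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

with scale s, shift δ, position μ and width σ, keeping σ and E+δ positive.

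Finally, nothing measured constrains f below E₀, so predictions hold only above it.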